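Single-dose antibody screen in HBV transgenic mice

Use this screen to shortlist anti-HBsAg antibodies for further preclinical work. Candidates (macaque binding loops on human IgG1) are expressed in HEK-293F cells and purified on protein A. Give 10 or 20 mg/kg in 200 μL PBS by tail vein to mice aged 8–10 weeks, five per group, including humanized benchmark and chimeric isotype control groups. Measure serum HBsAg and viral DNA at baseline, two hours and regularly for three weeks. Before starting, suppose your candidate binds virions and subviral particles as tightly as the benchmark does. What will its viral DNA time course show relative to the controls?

Let's draw serum viral DNA as a tank, filled by the liver and drained by clearance. The antibody coats virions through their surface antigen, and Fc receptors on liver phagocytes and sinusoidal cells remove them. We have widened the drain, but the transgene keeps the tap running.

Could human Fc produce suppression that a mouse antibody wouldn't? Human IgG1 engages mouse Fc receptors well, but so does mouse IgG2a, which would clear particles by the same route. The mismatch would need to cause antigen-independent suppression or favor one antibody to mislead us. The isotype group checks the former, and the benchmark also carries human Fc. Anti-human responses might shorten exposure after a week or so, but can't explain an early drop.

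Next, does equal binding mean equal clearance? Subviral particles greatly outnumber virions and consume antibody, while epitope influences the complexes formed. Our dose is roughly 250 to 500 μg per mouse, giving initial plasma levels of roughly a few hundred μg/mL, which should coat the circulating particles. These factors could change the depth and especially the duration of suppression, but are unlikely to abolish it.

So we expect viral DNA to fall sharply, starting by two hours and bottoming out within the first few days, broadly like the benchmark, while the isotype group stays near baseline. It should then rebound toward baseline over roughly one to three weeks, probably later at 20 mg/kg. Rebound timing will help us separate equally tight binders.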